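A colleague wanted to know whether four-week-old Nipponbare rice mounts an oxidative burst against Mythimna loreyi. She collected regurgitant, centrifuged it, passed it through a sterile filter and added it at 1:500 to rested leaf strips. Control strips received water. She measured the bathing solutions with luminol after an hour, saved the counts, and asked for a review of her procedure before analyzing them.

These counts cannot rule out a burst. Even at her dilution, crude secretions from this insect dim luminol enough to conceal the entire response of rice strips. Her water controls suffer no such dimming. The inhibitor is unidentified but behaves like a small molecule, which spinning and filtering would leave in place. Boiling is an unlikely remedy, and extra dilution sacrifices the stimulus.

She should repeat the experiment with dialyzed material. That means sealing cleared, unheated regurgitant in a 3.5 kDa membrane and leaving it overnight in plenty of cold water, replaced several times. The retained liquid goes onto rested strips at 1:100, adjusted for volume gained. Her single reading should become a baseline followed by readings near one, three and five hours, expressed as calibrated H2O2 increases beside water controls.

Tissue-free tubes with and without 2 µM H2O2 will show whether the cleanup worked: the spike should brighten working-strength secretions about as much as it brightens water. Her report should specify the high-molecular-weight fraction, because fatty acid conjugates and short peptides may be lost.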